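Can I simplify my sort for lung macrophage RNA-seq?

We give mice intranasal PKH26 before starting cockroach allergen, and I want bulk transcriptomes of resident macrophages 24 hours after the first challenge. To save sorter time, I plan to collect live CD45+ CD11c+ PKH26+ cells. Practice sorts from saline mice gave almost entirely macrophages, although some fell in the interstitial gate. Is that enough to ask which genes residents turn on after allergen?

Best answer: You could end up reporting that residents turn on antigen presentation genes when you have really added dendritic cells to the tube. These are also CD11c+ and can become briefly PKH26+ during challenge, perhaps by eating labeled cells. Saline, baseline and endpoint samples can miss this, and negative monocytes or granulocytes do not exclude it.

The evidence is narrow, so run a pilot. Take three or four labeled, challenged mice at your sorting time, and ideally another group around the last challenge. Include labeled saline controls and a challenged mouse without dye to set the threshold. Gate CD11c+ MHCII+ dendritic cells by their lack of CD64 and MerTK before viewing PKH26. Record both the positive count and positives divided by all dendritic cells. If they exceed controls, require CD64 and MerTK in your sort, because you cannot regate a bulk library.

Your interstitial events do not mean the instillation failed. Measure early labeling in each macrophage compartment, using Siglec-F to check for alveolar spillover, and collect the two separately.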